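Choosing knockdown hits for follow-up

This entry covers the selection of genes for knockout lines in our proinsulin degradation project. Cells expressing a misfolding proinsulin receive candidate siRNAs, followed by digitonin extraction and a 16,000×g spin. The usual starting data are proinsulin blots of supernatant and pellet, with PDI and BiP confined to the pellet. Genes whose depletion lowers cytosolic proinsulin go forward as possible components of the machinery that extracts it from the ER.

1. Clear each supernatant at 100,000×g for 30 minutes at 4°C before ranking anything. The slower spin leaves transport vesicles, so its signal only caps the free proinsulin extracted. A knockdown that reduces ER export could look like a hit, and vesicle cargo could hide a real one.
2. Probe all fractions for ERGIC-53, since PDI and BiP can miss vesicles. Require a cleared supernatant that has Hsp90 and none of those three.
3. Expose both supernatants to trypsin, initially 0.3 mg/ml for one hour at 4°C, with and without Triton X-100. Loss without detergent shows accessibility, while loss only with detergent shows enclosure.
4. Calculate cleared supernatant / (cleared supernatant + both pellets) in matched cell equivalents, and rank genes against the nontargeting control. Do this for every knockdown, because the vesicle share need not be constant.
5. Before ordering knockouts, confirm signal peptide cleavage in the free pool to establish prior ER entry. Examine the pellets too, because cytosolic aggregation also lowers the score.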